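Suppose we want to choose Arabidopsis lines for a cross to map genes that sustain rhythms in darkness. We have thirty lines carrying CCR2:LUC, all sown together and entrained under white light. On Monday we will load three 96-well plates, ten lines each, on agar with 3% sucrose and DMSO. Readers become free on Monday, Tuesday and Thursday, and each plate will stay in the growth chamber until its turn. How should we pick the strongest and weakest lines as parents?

Each score comes from a curve fitted to one seedling's light output, so it reflects that seedling's history as well as its genes. One to three extra light/dark cycles in the wells progressively weaken the rhythm later recorded in darkness, and each delays it by roughly an hour. Thursday's lines are handicapped before we measure anything. We could spend a year trying to map a difference that our booking calendar created.

The average also hides some of the damage. After three cycles, expect around a quarter of seedlings to fail fitting, and dropping them flatters the line.

So fit by FFT-NLLS and take the relative amplitude error, or RAE, where higher means less reliable. Give failed fits a value of 1, and report that mean beside the fitted-only mean and the percentage of failures.

Above all, change the schedule. Stagger sowing so that each batch is six days old when its reader is free, transfer that afternoon, and start recording at dusk. Then cross the lines with the lowest and highest all-seedling mean RAE.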